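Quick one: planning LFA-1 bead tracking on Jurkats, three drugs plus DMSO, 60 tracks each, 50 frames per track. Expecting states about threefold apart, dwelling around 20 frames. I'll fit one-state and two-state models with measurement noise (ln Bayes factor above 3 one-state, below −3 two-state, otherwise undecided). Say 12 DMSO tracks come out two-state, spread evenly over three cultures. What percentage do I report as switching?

Let's first ask what the bead does besides report position. Its antibodies can bind additional receptors, and its surface can stick briefly to the cell. Sparse coating and blocking should limit both, though our states still describe the bead–receptor complex.

The larger issue is what our classification does to short tracks. With 20-frame dwells, roughly 90% of switching-capable tracks will switch within 50 frames, but typically only two or three times. Each dwell gives a diffusion estimate uncertain by roughly 20–25% before measurement noise, and the model must also pay for unknown switch times and extra parameters. A threefold difference will therefore often miss our 20-to-1 evidence threshold. We could get 12 detections even if most or all beads switch, and agreement across cultures wouldn't reveal that, because all share the same limitation.

We should report that 12 of 60 tracks, or 20%, showed strong evidence of two states, alongside the one-state and undecided counts. That is a detection rate, probably well below the true switching percentage. Dropping undecided tracks won't fix it, because the two models aren't equally easy to confirm. To estimate prevalence, we need tracks of several hundred frames or a population fit checked against simulated 50-frame tracks.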